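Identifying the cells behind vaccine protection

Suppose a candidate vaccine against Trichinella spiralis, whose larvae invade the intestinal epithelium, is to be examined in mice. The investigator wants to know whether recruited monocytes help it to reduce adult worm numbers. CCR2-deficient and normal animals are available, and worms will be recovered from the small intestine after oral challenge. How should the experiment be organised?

The design should follow from which groups survive challenge. Crossing genotype with vaccination tests an interaction only if all four groups reach the count. With another worm, Heligmosomoides polygyrus, 200 larvae cause fatal intestinal bleeding at days 7–9 in adjuvant-only C57BL/6 CCR2 knockouts, whereas knockouts given secreted worm antigens in alum survive and clear the lumen. For Trichinella, such loss is a risk to check.

Challenge a few vaccinated and adjuvant-only knockouts at the intended dose, beside co-housed wild-type littermates. Apply humane endpoints and observe for at least two weeks, closely throughout, since the timing may differ. Illness in wild types directs attention to the dose or colony.

If all remain well, use four groups and keep monitoring, as a small pilot excludes only heavy mortality. If only unvaccinated knockouts sicken, compare the vaccinated genotypes, with wild-type adjuvant controls verifying infection. Clodronate depletion needs a separate pilot that includes uninfected treated animals, since even vaccinated mice can die after it in H. polygyrus work. Whichever design is chosen, tabulate survival with worm recovery.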